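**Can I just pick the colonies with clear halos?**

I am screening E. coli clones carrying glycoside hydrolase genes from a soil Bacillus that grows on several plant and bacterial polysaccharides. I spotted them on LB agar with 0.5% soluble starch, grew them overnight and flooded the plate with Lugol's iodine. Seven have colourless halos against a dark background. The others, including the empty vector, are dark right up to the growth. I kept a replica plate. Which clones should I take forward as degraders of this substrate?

**Best answer:** Take the seven with colourless halos.

Picking only clear zones can mislead when you screen endo-levanases on unstained agar containing high-molecular-weight levan. There you are judging scattered light, and partial digestion can make the agar cloudier, so an active clone may have a turbid halo.

Your plate contains starch and was stained with iodine. The dark colour depends on iodine binding to sufficiently long starch chains, and it fades as those chains are cut. A colourless zone therefore has its usual meaning, and the dark agar around your empty vector shows that the host alone is not responsible.

Recover the seven from the replica, streak them to single colonies and repeat the spot test beside the control. Photograph the plate promptly after flooding, because the colour fades on standing. Then verify the inserts of those that repeat. If you later want to rank them, measure initial reducing-sugar release from starch at matched protein concentrations, since halo size also reflects growth, enzyme release and diffusion.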